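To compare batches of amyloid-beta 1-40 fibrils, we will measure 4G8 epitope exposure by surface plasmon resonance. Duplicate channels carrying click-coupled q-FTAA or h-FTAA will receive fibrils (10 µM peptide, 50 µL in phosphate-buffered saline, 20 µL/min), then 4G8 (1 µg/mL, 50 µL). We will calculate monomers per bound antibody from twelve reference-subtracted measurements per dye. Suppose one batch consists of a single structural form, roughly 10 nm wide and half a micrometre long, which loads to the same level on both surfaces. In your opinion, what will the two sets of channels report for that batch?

Let's follow one fibril through the instrument. It arrives during a 150-second injection, meets dyes tethered to the surface, and is caught at many points along its length. Buffer then washes over it, and antibody passes for another 150 seconds or so.

Could the two dyes hide different amounts of epitope? If we had stained the fibril in solution, dye could reach every face, and we would take that seriously. Here the dyes are anchored, so they touch mainly the underside, where an antibody already has poor access. Our fibril is about 10 nm across, much wider than a dye, and holds thousands of peptides. To change the ratio substantially, one dye would have to cover or rearrange a sizeable share of the outward-facing epitopes. Sparse contacts on a rigid fibril are unlikely to do that, even if a flexible surface layer allows a few along the sides.

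Next we ask whether the fibril is still the same when the antibody arrives. Removing free peptide lets monomers leave its ends, but over minutes that should cost a mature, half-micrometre fibril very little. Its many attachments also make detachment slow. With only one structural form present, the dyes have no different subpopulations to select, and equal loading gives us similar crowding.

Finally, the antibody is only about 7 nM, so this short injection probably won't saturate the epitopes. That raises the calculated monomers per antibody, but by the same amount on equally loaded surfaces under the same flow.

We should therefore expect the q-FTAA and h-FTAA channels to report essentially the same 4G8 response and monomers per bound antibody, within measurement scatter. From the molecular masses, that ratio is roughly 35 times the fibril response divided by the antibody response. We can use it as a comparative index of exposure under these injection conditions.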